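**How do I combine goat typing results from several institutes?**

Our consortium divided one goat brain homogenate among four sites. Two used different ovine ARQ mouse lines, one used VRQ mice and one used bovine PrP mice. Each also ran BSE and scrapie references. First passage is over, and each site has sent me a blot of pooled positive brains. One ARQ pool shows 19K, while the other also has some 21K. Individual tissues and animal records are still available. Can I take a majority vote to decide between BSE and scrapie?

**Best answer**

Get the animal records and compare how efficiently the isolate transmitted in each host. A vote on bands is unreliable because the recipient influences them. Reference goat BSE can give 21K in some animals of one ARQ line and uniform 19K in another with the same sequence. Your ARQ sites could both be right. Scrapie, meanwhile, often gives 19K in VRQ and especially bovine PrP mice, so even a 19K majority could mislead you.

1. Remove negative mice lost before day 100, and find the fraction positive in each line. Keep the two ARQ lines separate.
2. Average the survival of the positive mice. Assign 1.00 for less than 200 days, 0.83 for the 200s, 0.67 for the 300s, 0.50 for the 400s, 0.33 for the 500s and 0.17 for anything longer.
3. Multiply fraction by score, and do likewise for the references. The BSE-like pattern is a VRQ value below both the ARQ and bovine values. Check it with each ARQ line.
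4. Ask the sites to blot brains singly and return counts of 19K, 21K and mixed patterns. A pool cannot tell you whether different mice had different bands. Any 19K keeps BSE under consideration until the comparisons are complete.
5. Inspect the bovine PrP glycoforms. BSE is predominantly diglycosylated, while 19K arising from scrapie carries much less glycosylation. If anyone has RIII mouse material, expect 19K from BSE and 21K from scrapie, including CH1641-like scrapie.
6. Write "BSE excluded" only when transmission and blots both support scrapie. Write "inconclusive" if they clash or no line transmits well.

This scheme has a narrow evidence base and has not been tested on BSE and scrapie mixtures. Low titre can skew it, and blot methods vary between laboratories, so confirm that your consortium's references give the expected patterns.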